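In BALB/c nude mice whose luciferase-labelled A673 Ewing sarcoma tumors are grown in muscle and removed at 0.8–1 cm³, luminescence imaging misses lung metastases that stained tissue sections (histology) reveal in roughly half of untreated animals. In athymic nudes, a similar fraction of untreated mice develop metastases, but these are larger and glow in excised lungs. Carrying the imaging endpoint over to BALB/c nudes would therefore score affected mice as metastasis-free and could hide a treatment effect. Results differ between labs, so check this in your own model.

The lesions in BALB/c nudes are microscopic. The likely explanation is that this host keeps them too small to image, although differences in follow-up time could mimic a strain effect.

For this model in BALB/c nudes, score lungs on hematoxylin and eosin sections, including lungs that give no signal and look normal. This takes more work, but finds metastases that both imaging and inspection miss. Its own miss rate isn't established.

Whether the problem extends to other cell lines, strains, suppliers or imagers isn't established either. Run the following check before scaling up, and whenever you change one of these.

Confirm that your cells are luminescent. Image the excised lungs of the first ten or so untreated mice, then fix and section them all.

1. If signal-free lungs contain metastases, make histology the primary endpoint. Stain the lesions for luciferase. If they have lost it, relabel the cells before retrying imaging.
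2. If the readouts agree and several lungs are positive, keep imaging and spot-check signal-free lungs. Include treated mice in those checks, because a treatment that shrinks lesions could hide them.
3. If sections are negative throughout, or in a lung that glows, cut more. If both readouts remain negative throughout, revisit the model.

When histology is the endpoint, base group sizes on your own histological incidence. For control and treated incidences a and b, with mean m, 80% power at two-sided 5% significance requires approximately this many mice per group:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

For example, detecting a fall from 50% to 25% needs about 58 per group.

If imaging is essential, athymic nudes are a workable host for finding large A673 metastases in excised lungs, though small ones could still be missed. Keep imaging wherever it has been validated against histology for the same cells, host, schedule and instrument. Otherwise, compare both readouts before choosing your endpoint.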